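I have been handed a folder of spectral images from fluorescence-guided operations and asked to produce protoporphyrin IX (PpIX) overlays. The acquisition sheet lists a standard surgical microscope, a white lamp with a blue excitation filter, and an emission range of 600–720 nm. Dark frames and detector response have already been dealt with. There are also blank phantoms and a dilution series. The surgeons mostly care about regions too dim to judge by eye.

What lies underneath the PpIX peak? My instinct says autofluorescence, which would justify a non-increasing baseline. But a filtered lamp also leaks, and the reflected leakage gets stronger at longer wavelengths. Neither correction removed it. Wherever it dominates, my baseline has to go uphill, or the mismatch will end up in the residuals and amplitudes.

So I will use b₀ + b₁(λ − 660)/60 with no sign constraints, fitted together with nonnegative PpIX and photoproduct components.

I also need to decide what to show. Bloody pixels have much poorer detection limits, so each pixel should answer to its own uncertainty. From the design matrix A and residual variance s², I will calculate s²(AᵀA)⁻¹ and then the 99.99% half-width h of the PpIX amplitude a. Opacity will be 1 − h/a when a exceeds h, and zero otherwise.

I suspect a downhill-only baseline would underestimate dim regions, but that is reasoning rather than measurement. I can test it by adding known signals to the blanks. Then I will check blank residuals for curvature and require dilutions to reach a contrast-to-noise ratio above three against matched blanks.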